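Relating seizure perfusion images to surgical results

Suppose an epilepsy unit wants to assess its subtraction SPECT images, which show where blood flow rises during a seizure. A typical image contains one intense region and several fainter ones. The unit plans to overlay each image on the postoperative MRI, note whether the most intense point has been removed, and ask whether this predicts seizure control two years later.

A quick tally could label operations as likely failures when they removed a fainter region that mattered. The concern comes from intracranial EEG-fMRI, where it holds retrospectively in adults at 3 T. There, a confident map's spared peak predicts poor outcome if no significant cluster is resected, but outcomes are often good if a weaker one goes. Results differ between labs even for that technique, so for SPECT this is a reason to check.

Fix a threshold and a confidence criterion suited to SPECT before looking at outcomes. Sort qualifying images into four groups: peak removed, peak narrowly missed with its region partly removed, only a fainter region removed, and no region removed. Compare the first and fourth by Fisher's exact test on Engel I–II versus III–IV. Then set the third beside the fourth, counting patients once and noting how much tissue was taken. Merging those two is worth considering only when both consistently do badly.

By default, report the middle groups separately as indeterminate, and predict failure only after local cases support it.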